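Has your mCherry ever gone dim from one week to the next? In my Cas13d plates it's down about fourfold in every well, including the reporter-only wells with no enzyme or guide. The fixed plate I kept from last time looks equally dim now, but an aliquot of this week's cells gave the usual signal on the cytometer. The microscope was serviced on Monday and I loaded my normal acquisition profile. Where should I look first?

Look at the microscope's light path first. Your old plate has dimmed too and the cytometer signal is normal, so the service is the likely cause and your cells are probably fine. A saved profile won't restore anything moved by hand.

My first suspect is reduced excitation, from a neutral density filter left in, a partly closed aperture diaphragm or reset source power. A 25% filter would explain fourfold neatly. Next, check that all the light goes to the camera, since an 80/20 eyepiece split causes a similar loss, and that the correct mCherry cube is seated. Then compare old and new image metadata for exposure, gain, bit depth and binning. Going from 2×2 to 1×1 binning can also cut counts fourfold.

To narrow it down quickly, view a familiar slide in two colours. If only red is dim, suspect its cube or LED. If both are dim by eye, suspect the illumination, including a poorly seated light guide. If they look normal by eye, check the camera port and settings.

If nothing turns up, send the facility your before and after images and ask them to measure power at the objective. Meanwhile, quantify knockdown on the cytometer. Once it's fixed, image a fluorescent reference slide each session, and avoid comparing raw intensities across the service date.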